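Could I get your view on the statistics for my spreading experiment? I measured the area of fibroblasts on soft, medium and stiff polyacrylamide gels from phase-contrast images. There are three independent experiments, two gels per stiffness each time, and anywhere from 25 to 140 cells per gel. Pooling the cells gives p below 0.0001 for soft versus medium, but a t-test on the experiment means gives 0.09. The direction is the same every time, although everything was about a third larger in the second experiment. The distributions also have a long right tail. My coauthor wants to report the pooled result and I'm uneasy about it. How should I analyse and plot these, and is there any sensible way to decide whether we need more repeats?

You're right to be uneasy. Cells share a gel and a day's conditions, so pooling treats them as far more independent than they are. Your n is three, but if that t-test was unpaired, it probably undersells the result by counting the larger second experiment as noise.

I'd log-transform the areas, which handles the right tail and turns that proportional shift into a simple offset. Average the logs within each gel, then average the two gels, giving nine values. Fit an ANOVA with stiffness and experiment as factors (repeated-measures one-way ANOVA in Prism), followed by Tukey comparisons. Back-transform the differences and report fold changes with 95% confidence intervals. If soft versus medium was your only planned comparison, a paired t-test on the log means is fine. A mixed model with random effects for experiment, experiment by stiffness, and gel also works, but adds little with three experiments. Avoid a Wilcoxon test, which cannot reach significance with three pairs.

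Make a SuperPlot on a log axis, with cells as faint dots coloured by experiment and each experiment's geometric means as large symbols joined across stiffnesses. Those lines will show the consistency your coauthor wants to convey. Give the numbers of experiments, gels and cells in the legend.

To decide on repeats, ask whether the confidence interval is narrow enough to support your claim. For planning, take the standard deviation of the three soft versus medium log differences and the smallest effect you would care about. For 80% power in a paired test, you need about five experiments if that effect is twice the standard deviation, and ten if they are equal. Three experiments estimate variability poorly, so be generous. Fix the total beforehand and disclose the extension, rather than stopping when p passes 0.05.

Around 50 cells per gel is usually plenty, so spend the effort on more days. Measure only isolated cells, blind to stiffness, because crowding also changes area.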